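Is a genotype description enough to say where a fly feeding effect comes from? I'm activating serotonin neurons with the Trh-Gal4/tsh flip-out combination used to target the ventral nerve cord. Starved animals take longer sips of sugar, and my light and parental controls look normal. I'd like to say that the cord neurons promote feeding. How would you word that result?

I would write, "Activating Trh/tsh neurons, comprising nerve cord cells and a few SEL and PLP brain cells, lengthened sips in starved flies," after confirming that pattern by imaging.

SEL and PLP are the lateral subesophageal and posterior lateral protocerebral clusters. Your combination clears most of the brain but can leave expression in both. The SEL cells appear to be sugar-responsive ones, making them a plausible cause of a sugar-feeding phenotype. That identification rests only on position, so it is a possibility you need to test.

Your controls show that activation matters, but cannot show which activated cells matter. Adding a brain-restricted tsh-Gal80 group won't resolve this, even if its sips get shorter, because a few brain cells can behave differently from the whole set.

Take several flies of your assay genotype, stain for serotonin and the tagged effector, and count cells in those two clusters. If they are labeled, try a selective SEL driver or suppress the brain expression and rerun the assay. You can single out the cord once the phenotype survives with brain expression confirmed absent.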